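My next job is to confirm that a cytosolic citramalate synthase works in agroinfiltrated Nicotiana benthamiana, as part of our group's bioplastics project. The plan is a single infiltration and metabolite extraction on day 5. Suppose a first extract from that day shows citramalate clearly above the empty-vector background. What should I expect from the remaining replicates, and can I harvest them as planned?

The timing trouble I remember concerns cytosolic poly-3-hydroxybutyrate, which can be undetectable on days 3–5 even when the construct works. That calls for another infiltration on day 5 and a day-13 harvest. My product, though, is soluble, takes one enzyme, and would already be above background. Day 5 is sufficient to show activity for citramalate, so I have no blank to explain. I expect the other replicates to exceed the controls too, with some variation between leaves. I'll collect them on day 5 with their empty-vector controls and skip any second infiltration.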